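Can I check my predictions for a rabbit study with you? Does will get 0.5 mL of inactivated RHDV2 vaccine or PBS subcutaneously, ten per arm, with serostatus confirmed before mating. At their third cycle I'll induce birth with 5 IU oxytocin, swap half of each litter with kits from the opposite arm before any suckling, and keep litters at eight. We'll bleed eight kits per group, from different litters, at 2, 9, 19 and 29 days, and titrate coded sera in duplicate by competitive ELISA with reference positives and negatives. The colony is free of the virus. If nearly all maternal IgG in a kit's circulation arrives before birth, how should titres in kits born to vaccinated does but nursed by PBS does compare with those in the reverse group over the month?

If nearly all circulating maternal IgG arrives before birth, a kit's titre is set by the doe that carried it. Swapping before any suckling separates the routes cleanly, because neither group gets milk from its birth mother.

Could fostering itself alter antibody acquisition? A move might delay a feed or slightly change milk intake and growth, but it cannot alter a transfer that is already complete. On your premise, milk contributes very little anyway. Both groups are also moved in the same way into litters of eight, so small differences in growth could not close or reverse the gap. The kits left with their own mothers give you a direct comparison.

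After birth, the antibody is both broken down and diluted as the kits grow, by very roughly eight- to tenfold in weight over the month. With no virus in the colony, nothing should stimulate them to replace it.

Kits born to vaccinated does and nursed by PBS does should therefore be clearly positive at day 2, with titres of the same order as their birth mothers'. Their titres should fall progressively through days 9 and 19 and be low by day 29, when some may reach the cutoff, depending on where they started. They should closely track their littermates left with vaccinated does. The reverse group should remain negative or at most borderline throughout, like kits born to and nursed by PBS does, so the difference will be largest at the first bleed and narrow over the month.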